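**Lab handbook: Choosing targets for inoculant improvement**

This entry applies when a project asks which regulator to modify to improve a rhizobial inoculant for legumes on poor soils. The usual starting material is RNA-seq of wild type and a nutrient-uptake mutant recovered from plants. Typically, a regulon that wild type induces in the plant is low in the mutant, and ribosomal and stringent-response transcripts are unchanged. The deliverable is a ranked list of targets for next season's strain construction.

A quick ranking would put that regulon's controller first, and could waste a season on a regulator that works normally. A quiescent mutant misses plant-induced genes because it induces almost nothing. Normal ribosomal and stringent-response transcripts cannot exclude this, because read shares do not measure synthesis. Complete these steps before ranking, giving most care to step 2.

1. Install a fluorescent reporter with an unrelated inducer in both strains and confirm induction in culture. Constitutive fluorescence is unsuitable because it outlasts protein production.

2. Induce in the plant, treating one group soon after entry and another at the RNA harvest time. Include vehicle controls throughout, and use the briefest pulse that clearly lifts wild type above them. Without the early group, late darkness could simply mean that the reporter never worked there.

3. Count every bacterium by an independent label. Set the cutoff from vehicle controls and compute positive cells divided by total cells per biological replicate. Use time-matched wild type as the benchmark, because responders may be scarce in both strains.

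4. Obtain viable counts in parallel, since dead bacteria cannot respond either.

5. Interpret the pattern. Loss of an early response in viable mutants indicates quiescence, so the low regulon gives no grounds for ranking its regulator. A retained response warrants studying specific regulation or local conditions. A wild-type failure means the assay needs more work.

6. Where a repressor exists, delete it in both backgrounds and assay a target transcript in culture and in plants. If the double mutant is derepressed in culture yet low in plants, that repressor is not the cause.

7. Supply the nutrient and, separately, restore the transporter. Recovery of growth and expression points to shortage but does not establish specific control.

This precaution rests on one species in cultured macrophages. Quiescence is unlikely if your mutant demonstrably grows or induces other genes normally at harvest. While the question is open, record only reduced regulon expression.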